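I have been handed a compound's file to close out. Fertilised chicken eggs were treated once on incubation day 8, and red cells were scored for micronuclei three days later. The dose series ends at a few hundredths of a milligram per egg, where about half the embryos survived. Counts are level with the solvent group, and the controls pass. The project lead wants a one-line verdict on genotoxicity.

Writing "negative" today could clear a genotoxin that simply kills young embryos before it reaches an effective dose. Benzo[a]pyrene behaves that way. Flat counts with strong toxicity under 1 mg/egg mean I need another run, dosed once on day 9.

What matters most is finding the dose limit afresh. The older embryos may take about twice to ten times as much, which only helps if I give them more. I'll range-find past ten times the old limit, solubility permitting, and choose a top dose that leaves at least 40% alive. Then I'll run three or more doses with solvent and positive controls, allowing up to 18 eggs at toxic levels. Bleeding stays on day 11, with 1,000 erythrocytes scored from each of six viable eggs per group.

Could I dose on days 8, 9 and 10 instead? That might raise the total, but it has no established benefit for detection, so no.

Support for day 9 is thin, and the extra tolerance is unexplained. My survival counts will show whether it applies here. For now, my line is "unresolved, retest needed."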